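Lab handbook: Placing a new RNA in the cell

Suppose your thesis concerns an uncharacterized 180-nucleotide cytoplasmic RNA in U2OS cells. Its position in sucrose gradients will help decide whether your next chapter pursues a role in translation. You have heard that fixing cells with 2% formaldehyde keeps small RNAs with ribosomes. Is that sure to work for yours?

No. It works for BC200 in cultured human cells, where native gradients miss the association, but it has not been established for other RNAs. Find out with a dose series.

1. Prepare two 15 cm dishes at 80% confluence per dose. Give 100 µg/mL cycloheximide for 5 minutes and include it thereafter to hold ribosomes in place.
2. Rock in serum-free medium with 0, 0.5, 1 or 2% methanol-free formaldehyde for 10 minutes at room temperature. Stopping at conventional low doses could miss a shift. Quench with glycine at 100 mM and wash twice with cold PBS.
3. Resuspend in 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl containing DTT and protease and RNase inhibitors. Add Triton X-100 and deoxycholate to 0.5% each. Give five 10-second microtip pulses on ice at about 30% output to open the fixed cells. Record the yield, which sets your dose ceiling.
4. Remove debris by spinning for 10 minutes at top speed and filtering at 0.45 µm. Separate on 10–50% sucrose in 20 mM HEPES pH 7.6, 100 mM KCl and 5 mM MgCl₂ with inhibitors (SW32, 32,000 rpm, 2.5 hours).
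5. To release RNA, combine 400 µL of each fraction with 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT. Shake with 0.4 mg proteinase K for an hour each at 42°C and 55°C, then purify.
6. Calculate the share at 40S or heavier for your RNA and an unrelated cytoplasmic small RNA of matching abundance, which reveals indiscriminate capture.
7. Choose by retention, even at the expense of a tidy trace. Stay native if your RNA comigrates unfixed. If only yours shifts, take the lowest well-lysing dose near maximal retention. If both shift alike, cut the dose. If both stay light, make no association claim.
8. Before building a chapter on a fixed result, obtain independent evidence: pull down aptamer-tagged RNA and the aptamer alone from unfixed cells, and blot for ribosomal proteins.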